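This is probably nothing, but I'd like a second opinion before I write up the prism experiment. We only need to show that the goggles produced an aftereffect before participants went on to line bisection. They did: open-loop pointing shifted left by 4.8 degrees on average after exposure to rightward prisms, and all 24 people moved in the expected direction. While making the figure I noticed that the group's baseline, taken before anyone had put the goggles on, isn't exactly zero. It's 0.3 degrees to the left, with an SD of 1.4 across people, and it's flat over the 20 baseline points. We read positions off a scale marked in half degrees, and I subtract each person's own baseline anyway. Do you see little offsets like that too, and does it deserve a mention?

Offsets like that are entirely normal, and yours is no cause for concern. People commonly point slightly to one side when they can't see their hand, which is why you subtract each person's baseline.

With an SD of 1.4 degrees and 24 participants, the standard error is about 0.29 degrees, so your group mean is only about one standard error from zero. The baseline is also flat, so there's no sign of a drift that could pass for adaptation. A shift of 4.8 degrees, with everyone moving in the expected direction, is a clear aftereffect.

I'd report the baseline as an ordinary descriptive statistic, for example: "Baseline open-loop pointing was close to the target (mean 0.3 degrees leftward, SD 1.4). After exposure to rightward prisms, pointing shifted leftward by a mean of 4.8 degrees relative to individual baselines, with all 24 participants shifting in that direction."

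Add the confidence interval for the shift, say in the figure caption which sign means leftward, and carry on with the line bisection results.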